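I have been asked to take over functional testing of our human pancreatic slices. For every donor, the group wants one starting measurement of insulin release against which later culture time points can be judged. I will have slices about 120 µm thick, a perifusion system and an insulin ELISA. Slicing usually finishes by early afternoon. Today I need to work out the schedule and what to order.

My instinct is to perifuse that afternoon, while the tissue seems closest to the donor. But cutting temporarily dampens the glucose response, probably through stress, and the usual washes don't seem to bring it back. I would underrate the donor and make every later time point look too good. The starting measurement therefore belongs on the next day.

First, I'll give the slices about 24 hours in culture. If they were shipped, I'll count from arrival, since transport probably has a similar effect.

They need oxygen throughout, and submerged transwells risk starving their cores. I'll order 35 mm dishes with gas-permeable perfluorocarbon bases and coat them with collagen and fibronectin. Each gets at most three slices in 1 mL, kept humidified at 30 °C in atmospheric oxygen, with medium changes every 8–12 hours.

For medium, I'll use BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Soybean trypsin inhibitor at 100 µg/mL, plus aprotinin and chymostatin at 10 µg/mL each, will limit self-digestion.

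The next day, I'll shake the slices for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose. I'll load three or four per chamber and flush with that warm buffer at 100 µL/min for 90 minutes. Then I'll collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

Dividing each fraction's insulin by mean basal insulin gives the stimulation index, and I'll compare areas under that curve within each donor. I want a steady baseline and clear responses to both stimuli, though not necessarily two phases. I'll read absolute secretion too, because basal leakage lowers the index.

Support for this timing is limited, and 24 hours may not be optimal. I'll check by running consecutive slices with and without the rest.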